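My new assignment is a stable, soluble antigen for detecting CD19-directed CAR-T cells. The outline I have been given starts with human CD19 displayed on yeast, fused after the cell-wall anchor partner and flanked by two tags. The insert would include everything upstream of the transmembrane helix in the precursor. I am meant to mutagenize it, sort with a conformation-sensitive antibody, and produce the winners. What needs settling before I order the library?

The parent needs settling first. “Everything upstream” includes the native signal peptide and a short, mostly hydrophobic stretch beside the membrane. Leaving them in this fusion drives both tags far down and leaves almost no conformational binding. I would be selecting against a handicap that I could simply cut off.

Do those pieces also interfere with folding? My best guess is that they do. Is intracellular aggregation the route? Perhaps, although membrane association or cleavage could instead reduce delivery.

I will build the insert with both pieces, with each alone, and with neither, then read both tags and antibody binding across three independent inductions. The version with neither, P20 to P278, is the one I expect to keep.

Its antibody signal will still be faint, because wild-type CD19 has limited stability and folding of its own. Random mutagenesis and sorting for binding relative to display address that, giving about tenfold or better signal and variants that yield soluble monomer.

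I will order the library on the trimmed parent after that comparison, and check winners by size-exclusion chromatography.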